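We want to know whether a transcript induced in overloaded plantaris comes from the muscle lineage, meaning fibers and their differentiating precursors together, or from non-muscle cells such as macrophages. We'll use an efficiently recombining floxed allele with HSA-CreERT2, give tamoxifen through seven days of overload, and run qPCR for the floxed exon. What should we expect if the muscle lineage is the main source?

You're inducing Cre while the tissue's makeup changes, which is when a supposedly specific promoter can reach additional cells. With satellite cells activated and tamoxifen present, this driver appears to delete in their differentiating progeny, probably before fusion. Findings are mixed, so anyone making a claim about existing fibers alone should check for it.

That may well happen in your mice, but your question puts fibers and differentiating precursors on the same side. Deletion in either removes muscle-lineage transcript, while macrophages keep their intact gene. If the lineage is the main source, expect much less signal than in equally dosed, overloaded Cre-negative mice. Go ahead and dose through day 7 as planned, but if the signal persists, check that sorted differentiating precursors recombined before crediting non-muscle cells.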